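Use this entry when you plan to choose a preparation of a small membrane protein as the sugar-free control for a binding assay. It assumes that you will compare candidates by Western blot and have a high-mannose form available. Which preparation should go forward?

1. Digest the high-mannose form completely with Endo H and PNGase F separately. The Endo H product can run slightly higher, probably from its remaining GlcNAc, though charge added by PNGase F could explain it.
2. Run the stopped, buffer-matched digests alone and together. The gap is only thinly documented, in fly rhodopsin, so yours needs checking.
3. Require a repeatable doublet before comparing candidates, since otherwise a one-sugar preparation could pass as your control.
4. Take forward a candidate matching the PNGase F band, and verify it by mass spectrometry. Without a doublet, choose by mass spectrometry alone.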